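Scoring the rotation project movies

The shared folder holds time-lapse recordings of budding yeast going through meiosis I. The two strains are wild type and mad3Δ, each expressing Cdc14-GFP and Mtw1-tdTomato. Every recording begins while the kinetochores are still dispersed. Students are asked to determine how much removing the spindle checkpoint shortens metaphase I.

1. Read the genotypes before choosing a marker. In mad1Δ and mad2Δ, Cdc14 often escapes the nucleolus ahead of kinetochore splitting, so anaphase I must be scored by bulk Rec8 loss. This project uses wild type and mad3Δ, which keep the normal order. Standard Cdc14 scoring is appropriate, and no new strains are needed.
2. Note the frame in which the regrouped kinetochores divide into two clusters, because this marks entry into metaphase I.
3. Note the frame in which Cdc14 is released, because this marks anaphase I onset in both strains. Use the same criterion for each so that scoring does not create a difference.
4. Subtract the first frame number from the second and multiply by the frame interval. This gives each cell's metaphase duration.
5. Compare the distributions, since means alone hide variation among cells. Expect shorter durations in mad3Δ.
6. Mention in the write-up that mad3Δ also has a defect in chromosome association with the spindle, as this bears on the interpretation.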